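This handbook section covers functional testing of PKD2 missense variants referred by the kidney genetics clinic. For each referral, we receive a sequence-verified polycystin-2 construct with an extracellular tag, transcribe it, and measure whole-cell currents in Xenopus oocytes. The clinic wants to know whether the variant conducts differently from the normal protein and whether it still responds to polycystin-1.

1. Keep each variant in the wild-type background. The gain-of-function F604P background offers easier recordings but can invert regulation. Polycystin-1 bearing an immunoglobulin kappa signal peptide raises wild-type current about twofold, yet decreases F604P inward current.
2. Inject 90 ng of mRNA (50 nL at 1.8 µg/µL) and schedule recording seven days later. The wait is essential. At days 3–5, even normal polycystin-2 alone at this dose looks inactive, so harmless and damaging variants would be indistinguishable.
3. Prepare surplus cells and water-injected controls to cover a week's losses. Our default is ordinary ND96 with antibiotic at 16–18 °C. Limit any F604P control to 30 ng, because 60 ng can kill most of a dish.
4. Calibrate wild type at 30, 60, 90 and 120 ng on days 5 and 7 before testing referrals. Day 7 is one laboratory's working choice, made with constant shaking. Adopt conditions giving healthy cells and clear separation from age-matched controls.
5. Bathe cells in buffered 100 mM NaCl without added calcium, which would shrink the signal. Use a −50 mV holding potential and 400 ms pulses from −100 to +100 mV, spaced by 20 mV. Measure end-of-pulse current.
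6. Co-inject wild type 1:1 with dominant-negative D643K, and inject D643K separately. Suppression in the first group and unchanged background in the second are the best protection against scoring leak as function.
7. Verify the reference current's properties, since ageing cells develop their own conductances. Its scaled curve should separate from controls above about +25 mV and become straighter, with more inward current, in 100 mM KCl. Permeability should rank K⁺ > Na⁺ > Ca²⁺ > NMDG⁺. Use 10 µM T16A(inh)-A01 to lessen chloride contamination.
8. Stain the tag on unpermeabilized oocytes, because a silent variant may never have reached the surface. Report findings as overexpression results that do not establish native function.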